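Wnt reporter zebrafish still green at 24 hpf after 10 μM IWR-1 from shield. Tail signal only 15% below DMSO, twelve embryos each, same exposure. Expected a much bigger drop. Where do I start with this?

Start by checking reporter RNA, because you may be looking at leftover GFP. Ordinary GFP has a half-life of around a day, so protein made before the drug took effect can hide good inhibition. This matters less if your line uses destabilized GFP.

Repeat the treatment, fix some embryos after four to six hours, and do an in situ for gfp, or take samples for gfp and axin2 qPCR. If the transcripts fall sharply, the drug works and you just need RNA or a destabilized reporter as your readout. Shortened tails in your current embryos would also suggest it worked.

If the transcripts hold up, suspect weak exposure. Check that you have endo-IWR-1, since the exo form is the much weaker control compound. Make a fresh 10 mM DMSO stock and compare 10, 20 and 40 μM, premixed in warm medium with matched DMSO. Use dechorionated embryos and check for crystals. If that fails, try XAV939 at 10 to 20 μM, or heat shock dkk1 fish if available.

Meanwhile, recheck your existing images. Saturated control tails or unsubtracted background can both shrink a real difference, so measure the same tail region in each embryo, avoid the yolk, and subtract the signal from nontransgenic siblings. Use an outcross from one carrier next time, since mixed copy numbers add considerable noise with twelve embryos.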